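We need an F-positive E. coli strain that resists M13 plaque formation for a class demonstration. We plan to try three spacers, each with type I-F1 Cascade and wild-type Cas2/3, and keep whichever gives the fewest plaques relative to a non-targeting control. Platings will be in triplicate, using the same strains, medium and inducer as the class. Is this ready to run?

Your count shows an outcome that can arise in two ways, and in such assays one route can conceal the failure of the other. Cascade can suppress M13 without Cas2/3, so someone comparing nuclease mutants could mistake a dead enzyme for a working one. They would need plasmid transformation with a Cascade-only baseline.

That mistake, however, requires a claim about which component did the work, and you are making none. You want few plaques, and will measure exactly that under the conditions of use. A spacer that protects through binding alone serves your class equally well.

Go ahead with the triplicate platings and keep the best protector.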